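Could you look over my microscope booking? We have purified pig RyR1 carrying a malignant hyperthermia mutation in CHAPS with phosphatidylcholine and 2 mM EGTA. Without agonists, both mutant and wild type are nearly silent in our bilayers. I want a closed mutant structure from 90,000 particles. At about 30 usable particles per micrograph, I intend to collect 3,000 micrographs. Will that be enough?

Your estimate assumes that every particle is closed, yet most could be open. CHAPS with lipid can act as an activator, tipping a sensitized mutant open while wild type stays shut. Silent resting recordings cannot reveal that sensitivity.

1. Before booking, compare both proteins in bilayers with 2 mM ATP at 40 nM free calcium. Much greater mutant activity warns of an open majority on grids.
2. Collect pilots of both with identical detergent, buffer, support and processing. Identify states by inner helices and gate radius.
3. Calculate micrographs as N/(p × f), using the required particles, usable particles per micrograph and closed fraction. If a fifth were closed, you would need 90,000/(30 × 0.2) = 15,000. Add a margin, since the mutant may resolve less well.
4. If no usable closed class appears, try calcium-free calmodulin in both samples and repeat the pilot.

Interpret the fractions only against your wild type, expecting the same ranking as in stimulated bilayers. They are not physiological open probabilities. The evidence for this behavior is narrow and mutants differ, so let your pilot decide the booking.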